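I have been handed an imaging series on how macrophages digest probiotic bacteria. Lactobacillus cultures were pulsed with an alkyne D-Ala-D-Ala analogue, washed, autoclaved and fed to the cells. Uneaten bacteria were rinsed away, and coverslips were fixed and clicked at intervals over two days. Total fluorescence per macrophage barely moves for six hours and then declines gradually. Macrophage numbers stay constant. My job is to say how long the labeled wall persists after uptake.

Can I take that early plateau at face value? With living intracellular bacteria, I would hesitate. They can hold free or precursor-bound probe through a wash and build it into new wall as old wall disappears, so a level signal can cover rapid replacement. That situation calls for a chase under a reversible synthesis inhibitor, followed by release to see whether label returns.

These bacteria, however, were autoclaved before the macrophages met them. Their biosynthetic enzymes are destroyed, and macrophages make no peptidoglycan. Even if some probe remained, nothing could incorporate it. In dL/dt = I − kL, where L is wall label, the incorporation term I is already zero. An inhibitor would have nothing to stop.

I will analyze the series as it stands. I will subtract background, integrate fluorescence per macrophage, normalize to the first time point and report when half the signal has gone, or a lower bound if it never falls that far. The plateau means that the original labeled material stays in the cells for those first hours.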